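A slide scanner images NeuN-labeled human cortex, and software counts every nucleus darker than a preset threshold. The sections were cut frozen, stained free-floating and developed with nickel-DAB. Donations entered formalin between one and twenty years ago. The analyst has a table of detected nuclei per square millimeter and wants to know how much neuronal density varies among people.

Begin with what makes a nucleus dark. As a simple model, signal = P × A(t), where P is protein abundance and A(t) is the chosen antibody's detection efficiency after t years in formalin. A neuron counts only when this product exceeds the threshold. Raw counts therefore mix biology with storage.

If A approaches zero, no rescaling recovers the cells, so antibody selection comes first. Abcam's rabbit ab177487 can work at one year yet show almost nothing from five onward. Its mouse ab104224 can remain usable at twenty. Both are monoclonal, so A must be judged by performance. Pilot ab104224 at 1:5,000, after citrate retrieval, at both storage extremes.

Even a usable antibody fades. Hold development and scanning settings constant, confirm that pale nuclei are detected, average fields per donor, and fit:

intensity = a + b × fixation years.

Compare donors of similar duration, or retain duration as a covariate. Each stain needs its own b, typically negative for NeuN, Iba1 and Nissl but sometimes positive for GFAP. Evidence is thin and varies between laboratories, so check these slopes locally.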